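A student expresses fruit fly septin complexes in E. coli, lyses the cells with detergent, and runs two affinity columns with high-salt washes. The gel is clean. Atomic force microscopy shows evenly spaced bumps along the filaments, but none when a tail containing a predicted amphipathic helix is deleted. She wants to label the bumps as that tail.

Test both preparations for lipid before labeling anything.

**1. Why doesn't the deletion settle it?**
Removing the tail also removes whatever it carries, and that cargo would share its spacing.

**2. Could lipid survive this purification?**
Apparently so, although the septin evidence is indirect. Salt leaves hydrophobic binding intact, and a clean gel cannot exclude lipid.

**3. How should she check?**
She should extract each batch and a buffer blank with chloroform and methanol, then look for bacterial phospholipids by mass spectrometry. A sensitive negative result, together with fixed, tail-sized bumps, favors protein.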